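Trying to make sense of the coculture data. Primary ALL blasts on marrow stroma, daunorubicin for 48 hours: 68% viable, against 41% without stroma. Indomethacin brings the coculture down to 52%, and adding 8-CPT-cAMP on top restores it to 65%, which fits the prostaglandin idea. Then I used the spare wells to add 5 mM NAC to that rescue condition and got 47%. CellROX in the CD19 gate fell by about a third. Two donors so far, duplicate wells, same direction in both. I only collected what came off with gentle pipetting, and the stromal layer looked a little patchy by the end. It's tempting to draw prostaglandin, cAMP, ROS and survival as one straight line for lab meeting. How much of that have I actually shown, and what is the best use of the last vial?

You have preliminary support for stromal protection that indomethacin reduces and cAMP restores, but leave ROS as a question mark. NAC and 8-CPT-cAMP together can kill B-cell precursor blasts, apparently independently of scavenging, mimicking lost protection even as CellROX falls. Whether 5 mM does this needs checking. You also haven't shown that cAMP raises ROS, and gentle pipetting misses adherent, possibly better protected blasts.

Use the last vial without stroma, testing daunorubicin, 8-CPT-cAMP and fresh 100 µM ascorbate in all eight combinations. Add daunorubicin-free wells of neutralized 5 mM NAC with and without 8-CPT-cAMP. Read CellROX early and absolute viable counts at 48 hours, controlling for daunorubicin fluorescence. You want cAMP to raise ROS and ascorbate to lower both ROS and protection, with ascorbate plus 8-CPT-cAMP harmless without daunorubicin.

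With leftover cells, repeat the coculture with PGE2 add-back, since cAMP could bypass prostaglandins, and pool floating and trypsinized fractions. Before thawing, test ascorbate plus the drugs on stroma alone, and lower the dose if it worsens the patchiness.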